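Dear student,

Half a millimetre of spinal cord can keep an electrophysiologist waiting ninety minutes. In a cool slice that thick, the blocker ZD7288 takes about that long to suppress its target current, probably partly because it seeps inward slowly. Stop at twenty minutes, as with thinner, warmer slices, and susceptible neurons appear resistant.

Whenever we borrow our timing from an easier case, we risk mistaking a slow response for a missing one. Now consider your proposal.

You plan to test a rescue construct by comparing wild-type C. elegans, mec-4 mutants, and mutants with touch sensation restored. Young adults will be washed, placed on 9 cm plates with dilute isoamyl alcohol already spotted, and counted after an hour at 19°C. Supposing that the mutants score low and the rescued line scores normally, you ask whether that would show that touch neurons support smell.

Your hour, too, comes from the easier case, and the mutants are your thick slice. After washing, they stay in clumps for about 15 minutes, which probably costs them some of their score. A construct that merely stopped the clumping could thus seem to restore smell. You couldn't tell those explanations apart.

The remedies differ, though. A slice receives fresh drug continuously, so patience is enough. Your odorant is evaporating and spreading, and latecomers never get the original gradient, even if you prolong the assay or disregard worms at the origin.

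Please hold back the odorant until all three lines have had 15 minutes to disperse, or longer for all if any remains clumped. Add odorant and solvent, wait five minutes, and put azide on both spots. Allow every plate the same time, beyond two hours, and base the index only on worms caught at the spots.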